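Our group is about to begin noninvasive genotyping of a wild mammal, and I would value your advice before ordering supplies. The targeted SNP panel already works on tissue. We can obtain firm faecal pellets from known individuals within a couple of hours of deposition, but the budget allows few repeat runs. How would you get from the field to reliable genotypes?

Order wide tubes and extra lysis buffer, because you should wash the pellets in the field and extract from the washings. Pellets that are frozen or dried and then shaved can fail at over half the loci, while washes may perform almost like tissue.

Begin with a small pilot, as success across species and kits is not established. Use several pellets per individual to choose a shaking duration and strength, and hold both constant afterwards.

For collection, fill each tube in advance with the kit's first buffer volume, such as 800 µL of CD1 for PowerFecal Pro. Drop in a fresh pellet, close the lid and shake without fragmenting it. Do not skip the agitation, since most of the benefit depends on it. Withdraw the pellet and freeze the fluid at −20°C straight away. Ship it frozen and start the extraction directly from it within a month.

Finally, assess each sample as uncalled loci divided by panel loci. Count how many individuals meet your threshold, and verify calls against tissue or a second pellet.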